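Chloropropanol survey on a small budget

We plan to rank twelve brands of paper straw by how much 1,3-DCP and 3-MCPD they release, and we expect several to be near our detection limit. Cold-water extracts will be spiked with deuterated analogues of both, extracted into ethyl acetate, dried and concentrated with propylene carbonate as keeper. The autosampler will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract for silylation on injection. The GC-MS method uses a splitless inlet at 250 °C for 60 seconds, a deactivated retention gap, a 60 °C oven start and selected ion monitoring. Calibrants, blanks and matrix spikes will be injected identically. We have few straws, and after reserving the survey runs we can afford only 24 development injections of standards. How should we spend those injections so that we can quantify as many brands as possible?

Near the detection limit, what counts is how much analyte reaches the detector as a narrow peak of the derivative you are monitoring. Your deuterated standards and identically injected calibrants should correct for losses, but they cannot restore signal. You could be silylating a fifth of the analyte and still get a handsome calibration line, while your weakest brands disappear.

So what limits the reaction? Reagent and extract have only a brief encounter in the liner, and MSTFA boils near 130 °C. At 250 °C it may evaporate and leave before much analyte has reacted, especially 3-MCPD, which must react twice. Heat speeds the chemistry only while the reagent is still there. An inlet somewhat below its boiling point might therefore give larger peaks, until slow reaction and incomplete transfer take over. Cooling has not helped in every laboratory, so let your own standards decide.

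I would devote sixteen injections to inlet temperature, with four each at 70, 100, 160 and 250 °C, using one clearly measurable standard in your actual mixture of ethyl acetate and keeper. Pick the setting with the best absolute response and precision for the weaker analyte, ignoring ratios to the deuterated analogues. Follow the last of these with a blank, because a cool liner can hold residues. The final seven injections go to low standards at the chosen temperature, to establish which brands you can quantify.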